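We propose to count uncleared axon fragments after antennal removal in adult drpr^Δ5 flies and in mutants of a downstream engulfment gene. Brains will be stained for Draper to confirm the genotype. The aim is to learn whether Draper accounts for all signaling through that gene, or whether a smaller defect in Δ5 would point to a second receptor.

Before interpreting any gap, we will blot adult head lysates from Δ5 and wild type with antibody 5D14 at 1:500. Staining is insufficient, because Δ5 stains negative yet gives bands matching short Draper isoforms, whose identity and activity remain unproven. The frameshift drpr^CR1 keeps short isoforms and cannot serve as a blank.

Fragments will be counted in wild type, Δ5 homozygotes and Δ5 over a draper deficiency. Higher counts over the deficiency will suggest residual activity. In that event, we will score a coding-region deletion with verified protein loss before proposing a second receptor.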